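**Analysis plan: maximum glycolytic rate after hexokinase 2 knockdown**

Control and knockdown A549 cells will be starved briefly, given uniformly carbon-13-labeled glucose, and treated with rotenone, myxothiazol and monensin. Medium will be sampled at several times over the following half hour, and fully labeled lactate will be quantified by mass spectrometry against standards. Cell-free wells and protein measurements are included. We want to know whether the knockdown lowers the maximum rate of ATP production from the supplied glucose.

This drug combination calls for extra controls when capacity is inferred from acidification. Cells without sugar can then produce an acid signal that is mistaken for glycolysis, and matched sugar-free wells show how large it is. Here the measured quantity is labeled lactate. Unidentified acid and proton movement cannot contribute to it, and lactate from preexisting glycogen would be unlabeled. We will therefore use the standard calculation, with no sugar-free floor to estimate or subtract.

For each well, we will convert labeled lactate concentrations to amounts, allowing for the medium removed at each sampling, and subtract the cell-free values. We will fit amount against time over the linear portion, once labeling has settled. Converting glucose to lactate yields one ATP per lactate, so the slope in pmol/min divided by protein in µg gives the ATP production rate. Growth over half an hour will be treated as negligible.

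Replicate wells will be averaged, and the knockdown-to-control ratio will be calculated within each independent experiment. We will report the overall ratio with its confidence interval.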